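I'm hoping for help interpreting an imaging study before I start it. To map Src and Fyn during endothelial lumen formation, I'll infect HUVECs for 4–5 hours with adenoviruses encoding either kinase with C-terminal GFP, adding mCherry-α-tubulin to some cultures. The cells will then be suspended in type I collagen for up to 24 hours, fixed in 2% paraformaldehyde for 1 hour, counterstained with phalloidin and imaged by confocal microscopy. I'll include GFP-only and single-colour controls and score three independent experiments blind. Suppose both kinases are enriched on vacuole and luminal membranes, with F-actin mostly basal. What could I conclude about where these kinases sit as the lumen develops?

Let's draw the kinase first. Src and Fyn reach membranes through their N-termini: both are myristoylated, with a basic patch helping Src and palmitoylation helping Fyn. Putting GFP at the C-terminus leaves those signals intact. The tag does sit near the inhibitory tail, and adenoviral expression raises kinase levels, so we might increase activity or fill sites that the native proteins rarely occupy. To change our reading, though, that would have to create the luminal enrichment itself. Excess protein more often blurs a pattern, and similar enrichment in dim cells with normal lumens would make this a small concern.

Next we ask whether a bright rim really means membrane association. A large vacuole squeezes cytoplasm into a thin shell, which can look like an outline. Our GFP-only cells have the same geometry, so they test that directly, while the single-colour controls cover bleed-through. Mostly basal F-actin also gives us a landmark, showing that we can distinguish the two surfaces wherever the cell is thick enough.

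Finally, could fixation move the proteins? An hour in 2% paraformaldehyde is reasonable for a small, porous collagen gel. Permeabilisation for phalloidin might extract some signal, but it is unlikely to deposit both kinases selectively on luminal membranes.

So we can conclude that tagged Src and Fyn concentrate on intracellular vacuoles and the developing apical, luminal membrane, apart from the mainly basal actin cortex. That is good evidence for where these kinases sit, and it fits a model in which vacuoles deliver them to the lumen. Fixed images do not show that delivery itself, nor whether the kinases are active or required there. Endogenous staining would confirm the native distribution, while live imaging and inhibition or knockdown would address movement and function.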